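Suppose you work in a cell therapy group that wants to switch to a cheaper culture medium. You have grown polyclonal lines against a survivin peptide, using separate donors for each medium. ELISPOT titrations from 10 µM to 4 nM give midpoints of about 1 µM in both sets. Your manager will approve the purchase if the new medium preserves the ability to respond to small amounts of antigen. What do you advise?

You cannot advise yet, because a medium could lose the most sensitive clones and hardly change the midpoint. Write the fractional response at concentration C as f × C/(C + K1) + (1 − f) × C/(C + K2). Let f be one tenth, with midpoint K1 at 1 nM, and put the majority's K2 at 1 µM. Now remove that tenth. The EC50 creeps from 0.8 to 1 µM, yet you need about fifty times more peptide to reach 5% of maximum. Your purchasing decision depends on the bottom of the curve.

So take the lines at the same stage, say their first doubling, and verify that specific cells are similarly frequent. Use roughly threefold steps from 10 µM to 10 nM, then tenfold steps to 10 pM. That depth matters most, and if pilot wells are still positive, go further. Begin with duplicate wells of 30,000 cells and several wells without peptide. You must be able to see a few percent of the full response.

Before looking, define your endpoint as the lowest concentration giving at least twice background in unsubtracted counts. Ask also for about five extra spots and for the doses above it to be positive. Compare the media by a Mann–Whitney test, with lines that never turn negative tied. Report EC50 second, and look at the unfitted points for tails.

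Next, challenge your answer. With unit slope, twice the response buys a roughly twofold lower endpoint at identical avidity. Are the backgrounds alike? Is the tail still there when every curve is scaled to its own top? Rerun some lines and, if you can, titrate peptide–MHC tetramer to the lowest concentration staining twice as many cells as a control tetramer.

Those checks matter because this approach rests on little evidence, and your cultures may have no tail. But if one reproducibly appears only in the old medium, advise against switching.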